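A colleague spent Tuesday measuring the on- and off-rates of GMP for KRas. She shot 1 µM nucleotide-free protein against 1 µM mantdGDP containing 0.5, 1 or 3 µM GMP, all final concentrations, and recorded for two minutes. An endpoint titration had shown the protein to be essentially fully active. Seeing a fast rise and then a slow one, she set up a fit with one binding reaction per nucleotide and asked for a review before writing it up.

Rates taken straight from this fit could make GMP appear to bind faster and stay longer than it does. The model treats the slow phase as probe replacing GMP, yet around a quarter of nucleotide-free KRas may start in a non-binding state and convert slowly. Her titration would miss that pool because it binds eventually.

By calculation, such a pool inflates the on-rate about 1.7-fold when excess ligands compete equally. The off-rate should be underestimated if conversion is slower than replacement. These biases are predictions, and the state itself is inferred, so she should test her own sample.

1. Above all, record 1 µM protein with 1 µM probe and no GMP for the full two minutes. Keep the preparation and millimolar Mg²⁺ the same.

2. Fit this trace by numerically integrating one-step binding. Look for a rise beyond the normal hyperbolic tail. A good double-exponential fit is no evidence of one.

3. Enter R + M ⇌ RM and R + C ⇌ RC, for competent protein R, probe M and GMP C. If the control has an extra rise, add N ⇌ R, where non-binding protein N converts at ka and re-forms at kb.

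4. Begin at equilibrium, with competent fraction f = ka/(ka + kb). Use f = 0.75 and on-rates of 5 µM⁻¹ s⁻¹ as adjustable guesses. Fix the probe's off-rate near 10⁻⁴ s⁻¹.

5. Fit all four traces with shared constants and signal = offset + scale × [RM]. If every trace is reproduced, calculate GMP's Kd as koff/kon.

6. Check that GMP barely changes the plateau. Run GDP too: it lowers the plateau and hardly dissociates, so any surviving slow phase is not replacement.

7. If conversion and replacement have similar rates, verify the off-rate by displacing prebound GMP with saturating probe. If GMP only slows binding and adds no phase of its own, report Kd alone.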